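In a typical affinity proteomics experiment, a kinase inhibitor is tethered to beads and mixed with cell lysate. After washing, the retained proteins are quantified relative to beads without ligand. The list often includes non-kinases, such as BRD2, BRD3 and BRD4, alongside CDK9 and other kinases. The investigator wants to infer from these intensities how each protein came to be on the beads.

Write each signal as a sum:

Signal = background + partner-mediated capture + direct capture.

Ligand-free beads estimate the first term. Finding CDK9 makes the second term possible for BRD4, but cannot make the third zero, since the beads bind CDK9 regardless. Nor can inspecting the ligand, since bromodomains accept compounds without familiar acetyl-lysine mimics.

BRD2 and BRD3 lack the motif that recruits CDK9-cyclin T, but share BRD4's paired bromodomains. The CDK9 route therefore predicts BRD4 alone, while pocket binding predicts all three. Diverse inhibitor beads, including VI16743, give the latter pattern. When you see it, label all three putative direct binders.

Enrichment cannot prove this, so remove each term separately. A BET inhibitor titration should suppress direct capture, while a selective CDK9 inhibitor should suppress capture through CDK9. Free ligand suppresses both and cannot distinguish them.

Finally, beads compete with free ligand and inflate its EC50. Repeating the pulldown on vehicle flow-through measures the fraction left unbound, giving apparent Kd = EC50 × (second intensity / first intensity).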